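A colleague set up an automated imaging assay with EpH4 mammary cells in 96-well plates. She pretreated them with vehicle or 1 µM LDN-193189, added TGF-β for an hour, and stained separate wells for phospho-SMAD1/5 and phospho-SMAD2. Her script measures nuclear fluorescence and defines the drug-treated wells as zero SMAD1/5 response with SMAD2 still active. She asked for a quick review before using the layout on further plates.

Those wells probably contain real signal, which her script would subtract as background. Whatever the detector, LDN-193189 at a BMP-blocking dose only partly suppresses SMAD1/5 phosphorylation after TGF-β, possibly because inhibited ACVR1 still recruits SMAD1/5 for TGFBR1. She should supplement it with 0.125–0.25 µM SB-431542 and let unstimulated wells define zero. From nuclear intensities, she can then calculate (inhibited − unstimulated) / (TGF-β alone − unstimulated) for each stain. Her reference wells should get the lowest supplement that gives about zero for SMAD1/5 and close to one for SMAD2.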